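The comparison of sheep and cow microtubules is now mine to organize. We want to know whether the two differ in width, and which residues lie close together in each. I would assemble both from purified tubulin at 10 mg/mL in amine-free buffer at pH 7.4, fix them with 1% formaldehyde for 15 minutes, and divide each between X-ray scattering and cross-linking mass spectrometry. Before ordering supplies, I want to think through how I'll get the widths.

X-rays scattered from different parts of a hollow tube interfere, giving a curve with oscillations whose spacing reflects its width. I therefore need the tubes to survive preparation. With purified microtubules, 1% formaldehyde disrupts the assemblies inside ten minutes, so I would be comparing two damaged preparations. The residue pairs wouldn't necessarily warn me, since most can remain compatible with the known structure.

I'll order the cross-linker BS³, bis(sulfosuccinimidyl)suberate. At 10 mM it leaves the scattering of 10 mg/mL microtubules essentially as it was for an hour. I'll make it up in our buffer just before use, allow 30 minutes, and stop the reaction with Tris-HCl, pH 8, at 20 mM.

Could I stay with formaldehyde? At 0.1% for no more than 20 minutes it largely spares microtubule scattering, but I'd identify severalfold fewer links than at 1%, and longer exposure alters the tubes even then. Nothing here requires it.

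Each species gets a BS³ sample and an untreated partner, and I'll compare widths using curves whose oscillations and low-angle intensity match their partner's.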